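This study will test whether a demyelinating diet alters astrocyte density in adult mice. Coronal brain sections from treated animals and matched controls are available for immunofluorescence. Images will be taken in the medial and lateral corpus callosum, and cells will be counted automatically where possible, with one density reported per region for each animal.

The inclusion of lateral fields determines our marker choice. There, S100B may omit a third or more of GFAP-positive cells, although it labels nearly all at the demyelinating midline. Because this pattern has limited support, we will first co-stain each group for S100B, GFAP, SOX10 and DAPI. Within each region, coverage will equal the SOX10-negative cells bearing a given marker divided by those bearing either. We will adopt the marker with high, comparable coverage across groups, provisionally GFAP for lateral fields. Ease of automation will be considered only afterward.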